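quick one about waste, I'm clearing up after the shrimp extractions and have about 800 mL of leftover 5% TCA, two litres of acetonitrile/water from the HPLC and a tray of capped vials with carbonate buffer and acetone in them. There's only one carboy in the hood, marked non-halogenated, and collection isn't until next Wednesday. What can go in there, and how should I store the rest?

Only the acetonitrile/water should go in that carboy. TCA is both chlorinated and strongly acidic, so it needs its own bottle, and the vials are easiest to send as they are. All of it can wait until Wednesday.

1. Before adding the acetonitrile/water, check the carboy's contents log for anything incompatible, such as oxidisers or strong acids or bases, and make sure two litres will leave at least 10% headspace. The usual dilute formic acid or acetate modifiers are normally fine. Record the volume and composition, then cap it. If there isn't room, an empty acetonitrile bottle relabelled as waste will do, kept in the flammables cabinet.

2. Pour the TCA into a glass or HDPE bottle of at least one litre with an acid-resistant cap. Label it "Hazardous waste, 5% trichloroacetic acid in water, corrosive, halogenated", add your name and the date, and stand it in a tray in the acid cabinet, away from bases and oxidisers. Don't drain or neutralise it, as it is very toxic to aquatic life and can form chloroform with base or heat. If it is clean, unused solution, you could keep it for an upcoming extraction.

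3. Leave the vials capped and upright in a lidded, solvent-resistant tub with the flammables. Label it with acetone, carbonate buffer and any derivatising reagent or TCA extract they contain. Keep them away from the bulk TCA, because acid and carbonate release carbon dioxide and can pressurise a closed container.

Do the pouring in the hood with goggles, a lab coat and gloves, changing the gloves straight away if splashed, since acetonitrile gets through thin nitrile quickly.

Message your waste contact today so that both extra containers are on Wednesday's list, and ask whether your site classes TCA as halogenated or aqueous acid waste. If any has already gone into the carboy, add it to the label and tell them so they can reroute it.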